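A fly geneticist naturally assumes that a genetic driver silences genes only where its fluorescent reporter shines. Yet the ovarian driver c587 also depletes protein in unlit cap cells, probably because weak activity suffices for silencing. An indicator with stricter requirements than the process it tracks leaves real cases out.

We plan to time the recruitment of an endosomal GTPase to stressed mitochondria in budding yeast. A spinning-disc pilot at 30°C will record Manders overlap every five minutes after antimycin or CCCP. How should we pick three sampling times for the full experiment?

Before scheduling, ask what the pilot needs in order to register anything.

- Driver activity corresponds to the GTPase's arrival.
- Visible fluorescence corresponds to overlapping pixels.
- Unlit but affected cells correspond to endosomes parked beside mitochondria.

The pilot could thus make recruitment seem late or absent, and we would sample at the wrong times. Since the obstacle here is position, a brighter label wouldn't help.

In mammalian cells, overlap underestimates the adjacent puncta that Ral GTPases form after CCCP. Yeast may differ, so inspect intensity profiles for each drug at early and late times. If any show offset peaks, reanalyse the whole pilot by distance to the nearest mitochondrion, using randomly repositioned puncta as a reference. Pick the baseline, rise and peak from that curve.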